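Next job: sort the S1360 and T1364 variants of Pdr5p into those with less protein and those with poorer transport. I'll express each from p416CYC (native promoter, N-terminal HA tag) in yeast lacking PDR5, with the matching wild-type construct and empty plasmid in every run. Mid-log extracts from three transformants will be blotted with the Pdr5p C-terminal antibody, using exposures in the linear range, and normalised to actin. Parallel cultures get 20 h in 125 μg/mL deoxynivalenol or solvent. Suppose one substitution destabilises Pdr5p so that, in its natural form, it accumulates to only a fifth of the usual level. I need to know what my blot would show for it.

Let's imagine we have wrongly filed this variant as a poor transporter because its band looked normal, even though wild type, empty plasmid and actin all behaved. Something would have had to rescue the mutant selectively, since anything affecting both proteins equally cancels in the ratio.

Our first suspect is the HA tag, because every construct carries it and no control shows us the natural protein. An N-terminal tag can mask a degradation signal that depends on the protein's first residues. But S1360 and T1364 lie in a membrane helix far along the chain, and a folding defect there would be recognised through the misfolded domain, by ER quality control or later sorting to the vacuole. A short tag on the cytosolic N terminus is unlikely to hide that, let alone erase a fivefold difference.

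Next, could we be making enough protein to swamp that disposal machinery? We have a centromeric plasmid and the native promoter, so expression should be near normal, perhaps modestly higher. Saturation is more plausible with strong, multicopy expression. We also harvest in mid-log phase, when Pdr5p is well expressed, and the extracts do not depend on surviving deoxynivalenol.

Finally, could the antibody see the variant differently? The substitutions are roughly 150 residues from the C terminus, in a hydrophobic stretch that is unlikely to form its epitope. Altered recognition on a denaturing blot is therefore improbable. The empty plasmid reveals any cross-reaction with related pumps, and linear exposures preserve the ratio.

None of these routes looks likely here. We should see a full-length band, at roughly 170 kDa, with about 20% of the tagged wild-type signal after normalising to actin, and nothing specific in the empty-plasmid lane. We would correctly sort this variant as having less protein, although any deoxynivalenol sensitivity would not by itself tell us whether the remaining molecules also transport poorly.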